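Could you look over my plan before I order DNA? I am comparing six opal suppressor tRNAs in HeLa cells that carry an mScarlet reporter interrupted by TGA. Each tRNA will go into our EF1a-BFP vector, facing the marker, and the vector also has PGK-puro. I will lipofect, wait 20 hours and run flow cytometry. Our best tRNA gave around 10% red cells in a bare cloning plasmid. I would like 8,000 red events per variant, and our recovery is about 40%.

The standard approach is to confirm delivery with BFP and compare the brightness of red cells, but both can look healthy after most of your positives have disappeared. A strong Pol II unit such as EF1a-BFP can depress a Pol III gene on the same DNA. Your 10% could become less than 2%, whether the tRNA faces the marker or follows it.

1. Change the order so that all six tRNAs sit in the bare plasmid, and deliver BFP separately. Simply deleting BFP from your vector would leave PGK-puro, which is also a Pol II cassette.
2. Should you need an all-in-one vector, remove puro and evaluate a weaker promoter for BFP.
3. Take your best tRNA through a small trial in three formats: alone, inside the BFP vector and mixed with the BFP vector. Hold copy numbers equal and balance total DNA with promoterless filler.
4. Run two controls alongside. BFP vector alone reveals spontaneous readthrough. A combined construct with its Pol II promoters disabled shows whether size alone has a cost.
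5. Sample at 12 and 20 hours, as an early reading may understate the shortfall. Use all live cells as the denominator for percent red, and tabulate intensity separately.
6. Set the harvest to target events / (red fraction × recovery). At 10%, you need 200,000 cells per variant. For the combined vector, cautiously assume a tenth of that fraction, giving 8,000 / (0.01 × 0.4), or two million cells. Replace these assumptions with your measured percentage, and allow extra for weaker variants.

Please don't skip the trial. The effect has been characterized in just one cell line, with promoters within roughly 650 bases, so its size in your vector is uncertain. You also need to establish that co-transfection keeps tRNA activity intact.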